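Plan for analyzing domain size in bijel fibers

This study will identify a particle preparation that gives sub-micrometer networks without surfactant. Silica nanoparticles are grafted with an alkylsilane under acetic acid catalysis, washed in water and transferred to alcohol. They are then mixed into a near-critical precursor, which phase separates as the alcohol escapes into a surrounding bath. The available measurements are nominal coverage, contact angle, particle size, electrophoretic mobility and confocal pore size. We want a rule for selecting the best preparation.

The final aqueous pH will be controlled separately from coverage. Washing three times leaves it at about 3, and its influence on charge survives the move into alcohol. A screen of coverage alone would therefore miss the roughly tenfold refinement available at pH 7–8.

Each washed batch will be divided in water. One portion will remain untreated, and two will be taken to pH 7 and pH 8 with 0.1 M NaOH before two exchanges into 2-propanol. For dodecyl chains, the grid will include 13% at pH 8 and 17% at pH 7.

We will verify that particles stay near primary size and that mobility becomes more negative, accepting a small shift. Selection will rest on pore size across the entire fiber radius, with large cavities recorded separately. Contact angles will not determine the ranking, because they scarcely register this change. We will also give no preference to weakly charged particles, despite their expected lower adsorption barrier.

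These starting values rest on one silica and liquid system, so any change of materials will require a fresh grid.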